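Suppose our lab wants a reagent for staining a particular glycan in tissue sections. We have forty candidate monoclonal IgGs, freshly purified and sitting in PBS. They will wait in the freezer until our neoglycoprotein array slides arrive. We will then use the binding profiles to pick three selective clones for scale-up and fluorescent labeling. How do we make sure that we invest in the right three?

Add trehalose to 0.2 M before those antibodies ever freeze. Measure each concentration, set aside an unfrozen portion, and mix one volume of 1 M trehalose with four of antibody. Your concentration is now 80% of what you measured. Freeze single-use aliquots quickly, keep them at −80 °C, and thaw each once. BSA at 1% also protects, but it would interfere with your labeling.

Why bother, when plain PBS seems cleaner? Freezing can give IgG new binding, probably through aggregation or partial unfolding. That binding may involve only a few spots, so it resembles the very selectivity you are shopping for. Analytical size-exclusion chromatography can look normal all the while.

Let the array judge your samples. Include an identically handled antibody against a known protein, and watch artifact-prone spots, such as dinitrophenylated BSA and a Kdo trisaccharide. Those vary by platform, so find yours by comparing fresh and repeatedly frozen control antibody. Set aside clones that bind only there, and confirm your finalists in an independent assay before scaling up.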